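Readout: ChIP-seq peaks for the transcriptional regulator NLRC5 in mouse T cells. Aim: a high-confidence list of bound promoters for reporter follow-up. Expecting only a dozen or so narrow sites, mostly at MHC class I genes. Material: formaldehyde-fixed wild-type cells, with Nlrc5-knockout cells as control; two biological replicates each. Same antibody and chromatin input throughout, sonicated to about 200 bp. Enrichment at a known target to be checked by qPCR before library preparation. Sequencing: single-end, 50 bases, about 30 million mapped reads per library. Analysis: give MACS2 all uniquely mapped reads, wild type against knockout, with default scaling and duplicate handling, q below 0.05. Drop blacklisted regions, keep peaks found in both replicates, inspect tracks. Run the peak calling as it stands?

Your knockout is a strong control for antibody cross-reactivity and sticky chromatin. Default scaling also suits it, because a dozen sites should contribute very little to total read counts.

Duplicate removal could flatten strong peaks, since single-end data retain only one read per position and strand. The question is whether that limit comes anywhere near the background at your depth. Thirty million reads extended to 200 bases, spread over roughly two billion mappable bases, give about threefold coverage. A given base can be covered by fragments starting at 200 positions on each of two strands, so the ceiling is about 400. That leaves more than a hundredfold range. An exceptionally strong peak might lose height, but it would still be called.

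Both genotypes are also sequenced to about the same depth, so duplicate removal should treat their backgrounds similarly and MACS2 will have very little rescaling to do. There is no reason to discard reads or alter the scaling.

Unique mapping may lose some reads among similar MHC class I promoters. That makes a missing peak inconclusive, but it suits your aim of choosing confidently assigned promoters for reporters. Requiring both biological replicates, removing blacklisted regions and inspecting the tracks provide further protection against false calls.

Run the peak calling as it stands. As usual, glance at the fragment length in the log, and supply your known 200 bases if MACS2 cannot estimate a sensible value from so few sites.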